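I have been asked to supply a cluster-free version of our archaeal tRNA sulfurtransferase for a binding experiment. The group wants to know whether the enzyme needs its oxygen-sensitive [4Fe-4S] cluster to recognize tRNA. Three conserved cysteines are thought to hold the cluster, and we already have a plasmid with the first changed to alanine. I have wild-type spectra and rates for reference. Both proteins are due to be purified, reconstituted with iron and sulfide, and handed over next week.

My supposed blank keeps two ligands and will be given excess iron and sulfide. It could regain nearly normal absorbance and roughly two-thirds of the activity, so unchanged tRNA binding might falsely suggest that the cluster is dispensable. Not every enzyme tolerates this, so I need to check ours. I will make all the singles, the doubles and the triple, and divide each A410/A280 by the wild-type ratio before and after reconstitution, matching air exposure. I will hand over the triple, provided it is folded and lacks both cluster and activity.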